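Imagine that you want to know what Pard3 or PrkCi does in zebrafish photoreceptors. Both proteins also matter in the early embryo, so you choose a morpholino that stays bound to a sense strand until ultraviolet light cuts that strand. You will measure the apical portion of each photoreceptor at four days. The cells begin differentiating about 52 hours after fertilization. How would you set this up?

Most of you would switch on the lamp at about 50 hours. Unfortunately, from around 42 hours onward you get hardly any phenotype. That is bench experience rather than a carefully tested boundary. Switch it on at 30 hours, however, and the apical fraction drops by more than half.

So begin at about 30 hours. Give at least twenty minutes of light, because we can't say that ten or fifteen will do. Keep some injected siblings away from the UV, since the cage may leak. At four days, you want smaller apical domains than theirs, orderly layers and enough cells to measure. If you see no effect, stain for your protein before drawing a conclusion.

You pay for this timing in rods. About half go with pard3, three quarters with prkci, and almost all with prkci plus prkcz, which leaves too few photoreceptors for studying cilia.

What if 30 hours doesn't fit your question? Then find out how the protein disappears. Irradiate at 30 and 42 hours, each with and without pigment suppression, and stain 10 and 22 hours afterward next to unirradiated controls. You are separating three guesses. If protein fades slowly at both ages, a long head start makes sense. You can then try 24, 30, 36 and 42 hours and take the latest that works, though it may gain you nothing. If late exposure removes protein only in pale embryos, improve the illumination. If protein vanishes promptly but only early exposure gives a phenotype, suspect an earlier role in development.

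You can also inhibit PrkC directly. Myristoylated PKCζ pseudosubstrate at 3 µM from 50 hours lowers the apical fraction by about 40%. Look for healthy larvae, and compare with DMSO and non-myristoylated peptide. At 24 or 36 hours, that treatment is lethal.

For a late PrkC block, then, choose the peptide at 50 hours. For either knockdown, uncage at about 30.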